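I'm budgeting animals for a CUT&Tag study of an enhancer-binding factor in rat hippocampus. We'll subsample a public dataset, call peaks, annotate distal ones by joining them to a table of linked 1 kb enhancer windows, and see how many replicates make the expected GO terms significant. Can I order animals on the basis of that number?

Your estimate comes after a step that keeps only previously catalogued cases. If the catalog has large gaps, signal is removed at every sample size, and the loss looks just like inadequate replication.

The rat table probably lacks many real links. You could therefore order too many animals, or abandon a feasible study, to compensate for peaks that your own annotation discarded.

Settle the assignments first. Human link maps improve on nearest-gene assignment only when unlinked peaks still go to their nearest gene, and they generally work better without extension to 1 kb. I suspect the same in rat, so rebuild yours with the original enhancer boundaries and a nearest-start-site fallback. Repeat the subsampling with both maps and a nearest-gene baseline, adjusting for assigned sequence length. If the completed map recovers the expected terms sooner, without a matching rise in unrelated ones, base your order on it.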